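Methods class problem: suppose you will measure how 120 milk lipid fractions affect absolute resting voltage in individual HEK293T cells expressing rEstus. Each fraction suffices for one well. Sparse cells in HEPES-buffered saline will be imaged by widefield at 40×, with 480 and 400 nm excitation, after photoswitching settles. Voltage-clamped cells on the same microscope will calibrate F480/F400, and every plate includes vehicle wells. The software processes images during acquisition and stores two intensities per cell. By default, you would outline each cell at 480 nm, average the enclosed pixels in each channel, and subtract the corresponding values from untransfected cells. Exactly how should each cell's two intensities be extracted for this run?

We get one well per fraction and keep two numbers per cell, so anything mixed into those numbers stays there. Let's write each intensity as plasma membrane sensor plus internal sensor plus background, and ask which terms could pass for voltage.

Expression level cancels in the ratio, photoswitching has settled, and sparse plating limits light from neighbors. Calibration on the same microscope handles the optics, while vehicle wells track plate differences.

Internal sensor is harder. Protein in the secretory pathway and endosomes fluoresces without sensing the plasma membrane voltage, and a filled outline includes all of it. Untransfected cells have no sensor, so subtracting them cannot remove it. Calibration would absorb a constant internal share, but that share varies between cells, and lipids could change it through trafficking. Two cells at the same voltage could then give different ratios. Widefield cannot isolate the membrane perfectly, but at 40× the rim is strongly enriched for it. Using the rim costs us photons, which is preferable to a bias we cannot undo.

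Next comes background. Some milk fractions may fluoresce, particularly under 400 nm excitation, and untreated cells elsewhere would miss that contribution. Local subtraction removes fluorescence from the bath, and excluding the interior avoids most cellular autofluorescence and lipid droplets. Nonexpressing cells in the same well can supply the remainder.

The default thus carries a real risk of reporting sensor location or lipid fluorescence as voltage. We should use the 480 nm outline to define a narrow band on the plasma membrane, excluding the interior and adjoining bright puncta, and average exactly those pixels in both channels. From each mean we subtract nearby cell-free background, then the similarly corrected rim value of untransfected cells in that well. Those are the two intensities we store, using the identical extraction for the clamped calibration cells.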